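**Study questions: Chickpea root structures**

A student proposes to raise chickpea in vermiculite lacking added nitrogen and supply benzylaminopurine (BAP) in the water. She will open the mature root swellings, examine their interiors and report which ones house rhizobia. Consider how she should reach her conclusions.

She should judge infection from stained sections, with uninoculated BAP-treated controls alongside.

**1. Why won't colour suffice?**
BAP induces uninfected pseudonodules that turn pink as they mature, a consistent but purely qualitative observation.

**2. What distinguishes them?**
With toluidine blue, infected nodules show large, dark purple cells. Pseudonodule cells are smaller and lack internal staining.

**3. What if doubt remains?**
She should inoculate sterile-grown chickpea with isolates from surface-sterilised swellings and, separately, from true nodules. If only the true-nodule isolates nodulate, she should score the doubtful swellings as pseudonodules, however pink.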